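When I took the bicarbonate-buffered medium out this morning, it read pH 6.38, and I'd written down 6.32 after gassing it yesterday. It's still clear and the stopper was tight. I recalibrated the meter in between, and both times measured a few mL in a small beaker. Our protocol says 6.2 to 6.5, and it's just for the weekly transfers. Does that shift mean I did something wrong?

No, you did nothing wrong. A difference of 0.06 is within normal variation after recalibrating, and bicarbonate medium also loses CO2 in an open beaker, which nudges the pH up. Both readings are comfortably within your range, and the medium is clear and stayed sealed, so go ahead with the transfers.

For more consistent readings, measure straight after drawing the sample, at the same temperature and with little stirring.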